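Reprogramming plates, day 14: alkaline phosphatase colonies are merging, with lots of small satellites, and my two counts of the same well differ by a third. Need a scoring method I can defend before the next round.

Use blinded counts of Nanog-positive colonies from whole-well images, fixed before they merge. Alkaline phosphatase also stains partially reprogrammed cells, and satellites may be offspring of a single colony.

Next round, seed at your current density and at roughly a third and a tenth of it, change medium gently, and image every two days to trace colony origins. Set a minimum size and a satellite distance rule beforehand, then apply one Fiji macro throughout. Report colonies per cell plated across three independent experiments, and have a second person score a subset, aiming for agreement within about 10%.

For the current plates, report the percentage of well area stained at a fixed threshold. That reflects growth as well as reprogramming, so don't call it efficiency.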